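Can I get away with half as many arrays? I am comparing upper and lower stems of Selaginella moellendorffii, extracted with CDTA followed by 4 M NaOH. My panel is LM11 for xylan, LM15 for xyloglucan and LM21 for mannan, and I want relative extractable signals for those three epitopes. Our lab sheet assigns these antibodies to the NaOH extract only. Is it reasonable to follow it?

Yes, follow the sheet and probe the NaOH extract.

The customary division of antibodies between extracts causes trouble in spikemoss when the target is pectin. Its homogalacturonan, galactan and arabinan epitopes come out mainly in NaOH, so assigning their antibodies to CDTA alone can make them look absent. That applies even to JIM5, which still detects homogalacturonan after 4 M NaOH despite its preference for partly esterified chains.

Your three antibodies all target hemicelluloses. In this spikemoss, xylan, xyloglucan and mannan signals occur almost entirely in the alkali extract, just where your sheet puts them. Probing CDTA would use up antibody while adding very little to your comparison.

Print the NaOH extracts in a dilution series, with independent biological replicates and a control lacking primary antibody. Subtract background, choose unsaturated spots representing equal starting wall mass, and compare upper with lower stems separately for each antibody. Report the values as semi-quantitative signals, since a brighter spot with one antibody than with another need not mean more polymer.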